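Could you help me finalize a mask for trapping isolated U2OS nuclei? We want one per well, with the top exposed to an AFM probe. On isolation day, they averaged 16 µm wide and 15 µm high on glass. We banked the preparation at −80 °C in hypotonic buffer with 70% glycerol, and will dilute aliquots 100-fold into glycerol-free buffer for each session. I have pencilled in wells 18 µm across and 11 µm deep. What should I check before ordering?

Measure your banked nuclei first. Diluting away the glycerol may leave them much smaller than they were on isolation day.

1. For a provisional drawing, multiply fresh width by 0.74 and fresh height by 0.67. Yours would be about 12 µm wide and 10 µm high, with their tops below your proposed rim. Add lateral clearance only after this correction.
2. Get your own factors, since these rest on thin evidence and may differ for U2OS. Split a preparation and measure at least 20 nuclei fresh and 20 after storage, in the final buffer on your well-floor material.
3. Average the long and short optical axes for width. For height, take the difference between AFM contact positions on the nucleus and the neighbouring floor.
4. Repeat at your usual delay after thawing, because it is unclear whether size slowly recovers.
5. Draw the mask around the thawed distribution, with several well sizes if it is broad.

When you start probing, use each nucleus's own dimensions and compare absolute stiffness only between samples stored alike.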